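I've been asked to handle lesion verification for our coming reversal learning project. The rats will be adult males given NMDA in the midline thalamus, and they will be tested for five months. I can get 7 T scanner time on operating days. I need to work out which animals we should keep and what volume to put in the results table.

My habit would be end-point cresyl violet, but that finds failures five months late and, traced at low power, gives about half the NeuN volume. A T2 scan one hour after surgery will flag likely failures. I can't tabulate its volumes, which run about fivefold high and scatter widely. Since labs disagree, I'll first image some NMDA and vehicle rats at one and 24 hours, compare stains blind, and try my cutoff on others. Then I'll select by scan and tabulate summed NeuN-free area times section spacing.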